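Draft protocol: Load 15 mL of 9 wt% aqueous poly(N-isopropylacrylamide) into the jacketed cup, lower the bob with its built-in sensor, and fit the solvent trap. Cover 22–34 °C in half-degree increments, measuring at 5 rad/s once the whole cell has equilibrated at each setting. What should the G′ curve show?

Comments: Temperature is sensed away from the liquid, which matters whenever the two warm with different delays. On fast ramps, onsets can read low, perhaps because the bob trails the solution. Reports conflict, so ramp users should check for a slow-rate plateau.

That error requires temperature to be changing during measurement. Here everything has settled, so no lag remains. Expect a low baseline followed by an upturn at the liquid's actual temperature, possibly 1–3 °C before gelation and ahead of clouding.

1. Run the increments as drafted.
2. Read the upturn from the displayed temperatures, to the nearest increment and without correction.
3. Record it as the pre-gel onset.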